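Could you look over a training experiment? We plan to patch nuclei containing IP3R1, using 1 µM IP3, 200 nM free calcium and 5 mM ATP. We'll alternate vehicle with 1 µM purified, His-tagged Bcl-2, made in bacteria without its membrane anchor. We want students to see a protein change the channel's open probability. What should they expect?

You are using a trimmed protein on a target that it normally meets in a membrane, and that made me pause. When the discarded piece provides contacts or holds a molecule in its working position, the remainder can look inert. This happens with the related Bcl-xL, which inhibits IP3R1 at full length but shows no effect at 1 µM without its anchor, possibly because it is no longer concentrated or oriented at the membrane.

That failure requires the protein to depend on its anchor in the assay at hand. Yours is Bcl-2, applied in purified form, and its anchorless version is known to inhibit IP3R1 in just these conditions. Expect an open probability near 0.25 with vehicle and a lower one with protein. Go ahead with the construct that you have.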